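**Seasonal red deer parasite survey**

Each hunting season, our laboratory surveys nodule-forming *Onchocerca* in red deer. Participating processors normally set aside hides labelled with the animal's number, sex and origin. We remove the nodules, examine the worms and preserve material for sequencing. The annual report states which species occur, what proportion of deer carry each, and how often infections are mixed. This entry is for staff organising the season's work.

A hide set aside by the processor represents only one of the two surfaces that skinning exposes. It carries the *O. jakutensis* nodules, while *O. flexuosa* tends to remain on the carcass.

1. Book a visit during skinning, because later trimming can remove the fascia you need.
2. Select deer regardless of visible nodules, since choosing affected animals inflates prevalence.
3. Tag each hide and carcass alike, so that mixed infections can be recognised.
4. Search the inner hide, particularly the lower back and thighs, and then the carcass fascia from shoulder blades to sacrum, plus the thighs. This step matters most, because no laboratory test recovers uncollected worms.
5. Log each nodule's surface and region. Mark unavailable surfaces as unexamined, so that nobody reads them as negative.
6. Identify worms by morphology and nd5 or cox1, since position does not prove species.
7. Tabulate species by surface for each processor, because evidence for the separation is thin and skinning techniques vary.
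8. Where only hides were available, report the *O. jakutensis* proportion and state that *O. flexuosa* was inadequately sampled, as it may still be common.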